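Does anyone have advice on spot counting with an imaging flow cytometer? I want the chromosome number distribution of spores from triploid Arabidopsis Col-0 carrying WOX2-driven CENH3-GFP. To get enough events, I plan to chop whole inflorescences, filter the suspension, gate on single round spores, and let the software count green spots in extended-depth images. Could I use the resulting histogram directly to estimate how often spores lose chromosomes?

**Best answer:** Chopping whole inflorescences pools spores of every age, and that will distort your histogram. Young microspores, like meiocytes and tetrads, typically carry one autofluorescent green spot, which vanishes at the mid-uninucleate stage. Your reporter shows up only in late uninucleate spores. The software could therefore call young spores "one chromosome" and slightly older ones "zero." Spores with two or three nuclei are also harder to count.

Sort buds by size, and stage a portion of each pool with DAPI. Other labs' outcomes are mixed, so test your own instrument: run nontransgenic and diploid reporter pools, from tetrads to binucleate spores, with the same laser power and spot mask. Accept a pool only if the nontransgenic spores lack spots and the reporter spores mostly show five, never more. Try late uninucleate first.

Even by microscopy, roughly a seventh of normal spores fall short, probably from overlapping centromeres, so confirm suspected losses with meiosis II spreads.

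If a pool passes, compare triploid and diploid at that stage, using three replicates of at least 100 spores. Otherwise, adjust the acquisition or switch to spreads.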